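What does a blocker actually take away?

In binding assays, excess unlabelled antibody fragment is meant to displace a labelled fragment from its receptor. If the labelled one carries a cell-penetrating peptide, binding can also fall on cells nominally lacking the receptor, possibly through competition for nonspecific contacts. Receptor binding is then overestimated.

In neurons, gadolinium is used to measure a sodium leak that grows when external calcium and magnesium fall. It probably blocks an unidentified opposing current too, so the leak is underestimated. In both cases, a second affected process hides in the difference.

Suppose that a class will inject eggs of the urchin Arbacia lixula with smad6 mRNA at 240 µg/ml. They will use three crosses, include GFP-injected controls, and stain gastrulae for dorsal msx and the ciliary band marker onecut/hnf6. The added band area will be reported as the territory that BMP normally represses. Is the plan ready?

This is another subtraction resting on a single blocker dose, so anything else blocked will enter the answer.

| Blocker | Intended target | Possible extra | Estimate |
|---|---|---|---|
| Unlabelled fragment | Receptor binding | Nonspecific binding | Too high |
| Gadolinium | Inward leak | Outward current | Too low |
| Smad6 | Dorsal repression by BMP | Ventral repression by Nodal | Too high |

Both signals restrict the band, so the class could overshoot by the whole ventral territory.

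Smad6's selectivity depends on dose. In Paracentrotus lividus, less than about 180 µg/ml expands onecut/hnf6 dorsally, whereas more than about 220 also suppresses Nodal targets and spreads it throughout the ectoderm. Arbacia needs its own calibration before the plan is ready. Try 60, 120, 180, 240 and 300 µg/ml, adding an in situ stain for the Nodal target chordin shortly after its onset. Loss of msx alone fits either block, so give the class a dose at which msx disappears and chordin remains.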